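Can preparing a sample switch off the behaviour you came to record? In isolated chick retina, corners left by cutting tend to launch a wave of depolarisation, probably through slight injury, which can silence light responses throughout the piece. Mouse retina usually tolerates such cuts. A standard procedure can therefore disable a more sensitive living preparation.

Consider this imaging request.

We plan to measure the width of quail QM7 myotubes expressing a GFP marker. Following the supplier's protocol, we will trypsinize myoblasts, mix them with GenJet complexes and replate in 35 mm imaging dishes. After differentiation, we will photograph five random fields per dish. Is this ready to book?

Here too, a physical insult precedes a delicate function and may suppress it. Detachment stands in for cutting, and fusion for the light response. Mouse C2C12 cells treated this way yield few, small, faint myotubes, possibly from stress. If QM7 responds similarly, you would underestimate its normal width.

We recommend transfecting attached myoblasts at roughly 95% confluence. Barely cover them with 200 µL serum-free DMEM, then add 200 µL of complexes containing 2 µg DNA and 8 µL GenJet. After 20 minutes add 2 mL growth medium, and differentiate 3.5 hours afterwards. Because this recipe comes from C2C12, compare fusion in attached, suspension and untransfected dishes before booking the full series.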